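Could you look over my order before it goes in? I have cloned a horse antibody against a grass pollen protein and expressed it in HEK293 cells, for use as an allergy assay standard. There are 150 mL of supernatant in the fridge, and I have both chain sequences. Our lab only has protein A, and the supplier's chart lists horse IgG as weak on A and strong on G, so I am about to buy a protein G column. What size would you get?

Ordering from that chart could rule out a resin that works. Its entry describes total horse IgG, a mixture of subclasses, while your cells make just one. Flying foxes illustrate the gap: their serum IgG prefers protein G, yet recombinant black flying fox IgG1 purifies on either resin. That does not predict your antibody's behaviour, so check it directly.

First, identify your subclass from the heavy chain sequence and look for binding information specific to it. If there is none, align the Fc with human IgG1 and compare the residues contacting proteins A and G at the CH2–CH3 junction. A largely conserved protein A footprint justifies a trial, even with a few substitutions.

Next, load a few millilitres of clarified supernatant, staying below column capacity. Wash at pH 7.4, elute at pH 3.0 and neutralise promptly. Compare load, flow-through and eluate by gel or blot, following the heavy chain, since free light chain passes through even when capture succeeds.

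Buy protein G if substantial intact antibody remains unbound, and size that column from your titre.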